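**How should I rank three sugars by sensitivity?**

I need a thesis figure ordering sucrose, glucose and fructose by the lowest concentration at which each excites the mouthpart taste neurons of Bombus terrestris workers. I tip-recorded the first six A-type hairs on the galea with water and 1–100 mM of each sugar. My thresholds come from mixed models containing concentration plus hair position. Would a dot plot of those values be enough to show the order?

**Accepted answer**

A dot plot works, but first recalculate every threshold using just the three most distal hairs from each bee. Hairs 4–6 respond more strongly to water, with spikes inseparable from the main sugar neuron's. Dissolved sugars can silence that activity, whereas your position term assumes a fixed offset. Thresholds may therefore be inflated unequally, blurring the ranking.

For each sugar, plot the first concentration significantly above water after multiplicity correction, joined to the next lower step. Support for this positional pattern is thin, so confirm it in your water traces.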